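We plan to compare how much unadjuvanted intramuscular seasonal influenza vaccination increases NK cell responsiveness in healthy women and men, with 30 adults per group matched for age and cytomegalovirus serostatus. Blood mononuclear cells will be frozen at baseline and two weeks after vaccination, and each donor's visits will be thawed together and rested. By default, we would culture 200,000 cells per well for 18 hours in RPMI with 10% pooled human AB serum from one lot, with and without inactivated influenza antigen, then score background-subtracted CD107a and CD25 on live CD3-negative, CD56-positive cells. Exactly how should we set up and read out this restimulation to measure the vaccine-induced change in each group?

What changes after vaccination that an NK cell could respond to? Besides any change in the NK cells themselves, influenza-specific T cells supply more IL-2, and new antibody forms immune complexes that trigger CD16. The frozen cells retain the T cells, but washing removes the donor's antibody.

Matching covers age and cytomegalovirus, and thawing visits together limits batch effects. One serum lot looks equally reassuring, but pooled adult serum almost certainly contains influenza IgG. It gives baseline cells borrowed antibody and denies postvaccination cells their own increase. Since degranulation here depends heavily on antibody, and women and men can differ in antibody response, I could flatten the very difference being sought, although results differ between labs on whether donors' own postvaccination serum raises degranulation.

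I would therefore collect serum at both visits, heat-inactivate it identically, and test each visit's cells in 10% autologous serum from each visit. For all four combinations, I would culture 200,000 rested cells per well for 18 hours with and without one subsaturating antigen dose. Anti-CD107a would be present from the start, with monensin added only for the last five hours so that IL-2 can act first. I would then score CD107a and CD25 separately on live CD3-negative, CD56-positive cells, without gating on CD16, which is shed on activation.

Vaccination could also shift the unstimulated readings, so each combination needs its own background, reported alongside the subtracted value. The primary outcome is the antigen-specific response of week-two cells in week-two serum minus that of baseline cells in baseline serum, compared between women and men with donors as the replicates. The crossed combinations show how much of that change travels with serum and how much with cells, the latter including T cell help.

Pooled serum alone risks substantially understating both the vaccine effect and any sex difference, so I would use this crossed autologous design, with the visit-matched change as the endpoint.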